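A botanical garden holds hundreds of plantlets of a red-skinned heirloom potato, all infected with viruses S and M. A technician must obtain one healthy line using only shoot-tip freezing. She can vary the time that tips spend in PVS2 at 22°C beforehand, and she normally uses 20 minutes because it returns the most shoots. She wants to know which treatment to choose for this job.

What exposure should she seek?

She should lengthen it until only 3–5% of frozen tips produce shoots, piloting 120, 135 and 150 minutes. Her normal timing probably keeps infected cells alive.

Would any treatment that reduces regrowth work equally well?

No. Brief exposure, moderate overexposure and long soaking without freezing can all be expected to leave the infection. Extreme exposure and freezing seem to be needed together.

How will she know it worked?

The target has little evidence behind it, so she must use RT-qPCR at three months and retest negatives after three greenhouse months.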